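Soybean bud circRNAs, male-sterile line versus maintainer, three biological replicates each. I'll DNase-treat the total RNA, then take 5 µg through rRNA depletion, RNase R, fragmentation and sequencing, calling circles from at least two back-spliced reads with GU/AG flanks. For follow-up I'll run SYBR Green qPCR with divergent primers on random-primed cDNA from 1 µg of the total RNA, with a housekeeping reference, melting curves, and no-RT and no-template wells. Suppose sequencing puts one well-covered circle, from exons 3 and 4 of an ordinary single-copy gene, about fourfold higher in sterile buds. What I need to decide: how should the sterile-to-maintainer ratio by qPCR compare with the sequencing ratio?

Divergent primers point away from each other on linear cDNA and face each other only when the end of exon 4 is joined back to the start of exon 3. Random priming copies that junction without needing a poly(A) tail.

Could the linear mRNA in untreated total RNA contribute? Exponential amplification would require exon 4 upstream of exon 3, through exon duplication, trans-splicing or template switching. An ordinary single-copy gene offers no such duplication, and the other events should be too rare to rival a well-covered, canonically spliced junction that survives RNase R. Melting curves should reveal most mispriming.

Both methods therefore measure the same junction. RNase R enrichment applies to both lines and largely cancels from the sequencing ratio.

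The qPCR ratio should also be about fourfold higher in sterile buds, equivalent to a reference-normalised Ct about two cycles lower at near-perfect efficiency. With three replicates per line, roughly three- to sixfold would be good agreement.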